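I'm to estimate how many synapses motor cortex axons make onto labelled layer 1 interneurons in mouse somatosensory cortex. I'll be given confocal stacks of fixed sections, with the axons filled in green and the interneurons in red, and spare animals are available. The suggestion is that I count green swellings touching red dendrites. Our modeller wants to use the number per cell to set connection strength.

These images come from a fluorophore filling the cytoplasm, so any wide stretch of axon makes a bright bead, even if it is hollow or holds only mitochondria. For this pathway and preparation, I should expect only about six beads in ten to be synaptic, a provisional figure from one mouse. Keeping just the big ones won't guarantee synapses, and I'd still overlook those between beads. Labs get differing results, so I need to check our tissue.

The model needs an absolute number, which means these errors would go straight into it. I'll match some imaged axons to volume electron microscopy (EM), using blood vessels for alignment. Since touching doesn't identify the partner, I'll define p as the fraction of counted contacts that really synapse on the red cell. Searching the shafts too gives s, the fraction of all green-to-red synapses that my count caught. A count of N then becomes p × N / s.

If we can't get EM time, I'll hand over the counts as putative contacts and have the model run across a wide range of p and s.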